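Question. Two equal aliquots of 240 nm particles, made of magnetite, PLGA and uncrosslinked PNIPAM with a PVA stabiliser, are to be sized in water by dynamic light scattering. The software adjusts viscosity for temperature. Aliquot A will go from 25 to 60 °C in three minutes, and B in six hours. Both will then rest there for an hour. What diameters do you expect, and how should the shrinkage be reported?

Model answer. The thinning of warm water could mimic shrinkage, but the software already accounts for it.

A shared final hold guarantees agreement only if the material can relax to a single state. Structures assembled from unconnected pieces may instead stay as they were first formed.

These particles seem to fragment near 32–35 °C, with rapid heating possibly nucleating more and smaller globules. A crosses at about 12 °C/min and might end near half its starting diameter. B crosses at about 0.1 °C/min and might stay near 220 nm. Exact values vary with formulation, but the hour's rest should leave the gap intact. B alone would suggest an almost unresponsive sample.

Shrinkage therefore belongs to a stated heating rate. Use a direct jump like A's, at 10 °C/min or above, and calculate 100×(1 − hot diameter/cold diameter). Report it with the sample's actual rate, the distribution weighting, the medium and the time since heating, and determine the transition separately by stepping.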